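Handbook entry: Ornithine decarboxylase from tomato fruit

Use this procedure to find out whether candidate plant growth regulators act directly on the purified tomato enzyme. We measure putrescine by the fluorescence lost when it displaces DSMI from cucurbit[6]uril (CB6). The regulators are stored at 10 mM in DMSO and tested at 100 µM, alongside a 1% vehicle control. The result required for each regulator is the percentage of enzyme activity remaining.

1. Bring DMSO down to about 0.005% or less in the mixture you read. For these stocks, incubate the enzyme without reporter, dilute timed samples into CB6/DSMI and measure at once. Divide the reaction's solvent percentage by the limit to get the smallest dilution, here 200-fold. This matters because DMSO competes with DSMI for CB6, leaving about 1/(1 + DMSO%/0.056) of the signal. At 1%, expect only a twentieth, a loss that no vehicle control can repair.

2. Confirm the limit before using valuable samples, because it is provisional and depends on your mixture. Add 0 to 1% DMSO to the complex, with and without saturating putrescine. The difference is your working range. Include free dye to rule out a direct solvent effect. This titration does not test the tomato enzyme's own solvent tolerance.

3. Make aqueous stocks when you need continuous traces, since the reporter must then share the reaction well. A 10 mM DMSO stock can supply only 0.5 µM within the limit.

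4. Prepare putrescine standards with the same ornithine and solvent as the samples, and use them to set substrate, enzyme and incubation time. After 200-fold dilution, even complete conversion of 200 µM ornithine gives just 1 µM product. Raise substrate cautiously, because it masks competitive inhibition.

5. Choose 10 mM Tris over 50 mM, provided the pH stays steady. This can up to double the range, although DMSO still interferes.

6. Run enzyme-free checks. Vehicle and solvent-free wells should agree closely in brightness and in their response to added putrescine. Check each regulator too, since it may displace the dye itself. Once these pass, falling fluorescence means activity. Wells that are dim from the start suggest interference.

7. If dilution leaves too little product, consider fluorogenic derivatisation with DAB. It reportedly tolerates nearly 3% DMSO, which you should verify with standards.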